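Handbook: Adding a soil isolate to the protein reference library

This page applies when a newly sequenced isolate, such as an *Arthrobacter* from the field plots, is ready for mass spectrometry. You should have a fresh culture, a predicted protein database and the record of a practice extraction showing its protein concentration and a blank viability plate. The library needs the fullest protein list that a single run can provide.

1. Compare peptide identifications from this isolate before choosing its lysis. Divide one culture between bead-beating and neat trifluoroacetic acid (5 minutes, 55 °C), three preparations each. Acid suits many bacteria, yet limited evidence suggests it can deliver just a third of the peptides in *Staphylococcus aureus*.
2. Match peptide loads and acquisition, with match-between-runs off, because borrowed identifications flatter weak extracts.
3. Adopt acid, the cheaper option, only at similar depth. Give the practice record no vote, since dead cells and plentiful protein can accompany a badly incomplete proteome.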